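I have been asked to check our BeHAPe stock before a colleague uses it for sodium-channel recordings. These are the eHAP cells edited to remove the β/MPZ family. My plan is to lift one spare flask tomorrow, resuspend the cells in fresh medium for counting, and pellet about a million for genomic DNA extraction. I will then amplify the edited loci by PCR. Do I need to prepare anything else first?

The combination of this line and fresh medium makes me pause. BeHAPe cells bleb when they are resuspended that way, and they are then no good for patch clamp. Anyone preparing them for the rig needs conditioned medium to keep them smooth, and making it takes upward of a week.

But what does my own measurement need? It needs amplifiable DNA. Every cell in my pellet is going into lysis buffer, and none will meet a patch electrode. A bulge in the membrane does not alter the edited loci, so waiting for special medium would gain me nothing. I am also using a spare flask, which leaves my colleague's cells unaffected by my handling.

What I do need is the extraction kit, the primers for each locus, parental DNA for comparison, and a no-template control. I will check those today. Tomorrow I will lift the cells, count them in fresh medium, spin down a million, and extract the DNA in the usual way.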